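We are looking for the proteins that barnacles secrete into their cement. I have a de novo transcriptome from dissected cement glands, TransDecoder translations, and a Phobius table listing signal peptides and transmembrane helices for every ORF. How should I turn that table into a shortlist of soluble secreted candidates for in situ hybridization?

Most people simply keep the signal peptide calls, but this loses proteins that TransDecoder started too far upstream. The extra residues can make Phobius mistake a signal peptide for a transmembrane helix. Before filtering, take each negative with a helix near its N-terminus, find the closest methionine upstream of that helix, and cut off everything before it. Run Phobius again and add those that gain a signal peptide to your positives. Then remove proteins with remaining helices. Flag the additions and compare their starts with homologs, because trimmed membrane anchors can also pass.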